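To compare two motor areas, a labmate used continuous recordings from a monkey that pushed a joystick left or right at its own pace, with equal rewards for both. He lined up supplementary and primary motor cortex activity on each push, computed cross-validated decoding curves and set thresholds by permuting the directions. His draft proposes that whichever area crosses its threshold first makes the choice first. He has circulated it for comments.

An earlier crossing could merely identify the slower area. Selecting activity that ended in a push leaves the directions separable backward over a few relaxation times, even without forecasting power. Permutation destroys that link to the push, so it is the wrong null.

The main comparison should use past-only windows spaced evenly through all waits. He should label each by the next direction, and by left, right or no push within several horizons. For each area, he should measure the held-out reduction in log loss over a model without neural activity, keeping natural frequencies and separating direction from timing.

Next, he should cluster each area's activity and fit transitions at step Δt. The relaxation times to compare are τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. He should simulate those transitions, randomly gating pushes from direction-associated states at the observed push rate. If aligned decoding reproduces the gap between areas, it does not show which decides first.

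These checks are unvalidated on recordings, so he should confirm that τ is stable across cluster counts.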